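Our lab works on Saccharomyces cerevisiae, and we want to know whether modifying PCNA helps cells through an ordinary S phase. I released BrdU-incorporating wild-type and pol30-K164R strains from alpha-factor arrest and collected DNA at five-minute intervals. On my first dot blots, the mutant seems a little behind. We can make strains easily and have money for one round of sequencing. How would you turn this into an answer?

Build ligase controls before sequencing, because your pair cannot separate missing modification from a clamp impaired by the substitution. In fission yeast, K164R behaves as partly defective PCNA. Deleting the ubiquitin ligase Rad18 does not reproduce its slow bulk replication, and deleting Rad18 or the SUMO ligase Pli1 does not reproduce its low DNA-bound Polε.

Evidence from different groups is mixed, and SUMO is the main PCNA modification in undamaged budding yeast S phase, so test this afresh.

1. Assemble wild type, rad18Δ, pol30-K164R and their double mutant. Add siz1Δ and siz1Δ pol30-K164R, since Siz1 is your main K164 SUMO ligase.
2. Verify loss of modification in denaturing extracts, as native extracts lose ubiquitylation.
3. Repeat the time course, scoring entry into S phase separately from progression.
4. Assign a defect to a modification only if its ligase deletion and K164R share it and the double mutant is no worse. Treat defects unique to K164R as allele effects, remembering that redundant or other modifications remain possible.

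For ubiquitylation, spend the sequencing on wild type and rad18Δ, even if their blots look alike.

5. Define G as each sample's dot-blot signal divided by the signal once replication is complete.
6. Sequence BrdU immunoprecipitates, including a fully replicated sample. In bins of about 300 bp, divide depth-normalised counts by unreplicated input to get enrichment, E.
7. Calculate local replication as E × G / E(final), using each bin's own final value.
8. Fit each bin against G with a cumulative normal curve, and compare strains at G = 0.25, 0.5 and 0.75.
9. Check origin usage in hydroxyurea, measure chromatin-bound PCNA in late S phase, and assay gaps with S1 nuclease.

If the fission yeast pattern carries over, rad18Δ will show unaffected early origins, lagging late regions between origins, less loaded PCNA and more gaps. For now, claim only that your allele may impair replication.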